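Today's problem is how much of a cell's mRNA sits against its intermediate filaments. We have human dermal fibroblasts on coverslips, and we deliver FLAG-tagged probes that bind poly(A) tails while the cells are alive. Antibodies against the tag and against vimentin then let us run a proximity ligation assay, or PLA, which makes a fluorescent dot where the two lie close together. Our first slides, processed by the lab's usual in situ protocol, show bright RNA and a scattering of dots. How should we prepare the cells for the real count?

Fix these cells in methanol followed by acetone, because that suits vimentin. Your instinct will be to protect the RNA with paraformaldehyde, or PFA. But hybridization is already over, and methanol causes no detectable loss of probe signal here. Meanwhile, 1% PFA gives less PLA signal, even in the cytoskeletal buffer BRB80. Your filaments can stain beautifully either way, so nothing warns you that you are undercounting. Crosslinks might hide epitopes or hinder the reaction, but that is untested.

After delivering the probes, give the cells 15 minutes in growth medium. Use methanol for 10 minutes and acetone for 2, conventionally undiluted at −20 °C, and wash three times in PBS. Do likewise for microtubules, although the support there is only qualitative. For actin detected with phalloidin, methanol spoils binding, so use 1% PFA in PBS for 10 minutes and 0.2% Triton X-100 for 5.

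Next, titrate your antibodies, starting two- to twentyfold more dilute than for immunofluorescence. Run the PLA and image whole cells as stacks. Divide the dot count by RNA probe volume, and calculate the percentage of that volume overlapping PLA signal. Expect roughly a tenth for vimentin, remembering that incomplete labeling makes this a relative measure.

The evidence is narrow, does not cover 4% PFA, and does not separate fixation from permeabilization. So with a new antibody or cell type, compare fixatives by PLA itself, on about 30 cells each, and repeat. Under each fixative, untagged probes should give about 0.2% overlap or less, and 6 mM acrylamide for 4 hours should disrupt vimentin and nearly erase the signal. Keep whichever gives the most specific signal while preserving probe volume and filaments. And please don't assume this carries over to soluble proteins or to probes hybridized after fixation.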